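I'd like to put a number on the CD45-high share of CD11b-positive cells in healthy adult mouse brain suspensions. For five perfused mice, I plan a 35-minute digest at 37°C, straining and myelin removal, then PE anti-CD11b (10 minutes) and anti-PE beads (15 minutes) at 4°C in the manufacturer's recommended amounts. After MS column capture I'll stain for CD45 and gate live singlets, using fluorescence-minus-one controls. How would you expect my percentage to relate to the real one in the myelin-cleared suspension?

I'd expect it to be close, since you're selecting on CD11b and then measuring a proportion within that population. What could shift it is the column losing weakly labelled cells mainly from one CD45 group. But microglia, macrophages, monocytes and neutrophils all carry plenty of CD11b, and the recommended antibody and bead amounts should put them comfortably above the retention threshold. Truly dim cells, such as some lymphocytes, are scarce in healthy, perfused brain, so losing them would change little. Losses shared by both groups cancel out.

Your percentage should therefore be a good estimate for the myelin-cleared suspension, probably from a few percent to roughly a tenth, with CD45-low microglia making up the rest.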